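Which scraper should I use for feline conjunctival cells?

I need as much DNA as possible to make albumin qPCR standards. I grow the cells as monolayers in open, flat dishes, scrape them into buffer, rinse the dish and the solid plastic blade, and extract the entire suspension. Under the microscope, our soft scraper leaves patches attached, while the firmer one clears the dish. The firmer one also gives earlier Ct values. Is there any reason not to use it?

Go ahead with the firmer scraper.

Choosing by abrasiveness goes wrong when the tool has other jobs besides loosening cells. In a living cat, it has to reach the lining of a narrow pocket, keep hold of a tiny sample and surrender that sample during extraction. There, a small flocked swab tends to recover several times more host DNA than a stiff cervical brush.

What settles your case is that you scrape an open surface and extract the whole suspension. Both blades can reach the cells, and the liquid carries them to the tube, so neither blade has to hold anything. A rinsed, solid blade also has no fibres in which material could remain. Detachment is the remaining difference, and your microscope shows which tool does that better. The Ct values agree.

Cover the dish in overlapping strokes, including the rim, and tilt it to collect the buffer. Add the rinse from the blade and dish, then extract within your kit's cell limit. Quantify the DNA and prepare your dilution series in the normal way.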